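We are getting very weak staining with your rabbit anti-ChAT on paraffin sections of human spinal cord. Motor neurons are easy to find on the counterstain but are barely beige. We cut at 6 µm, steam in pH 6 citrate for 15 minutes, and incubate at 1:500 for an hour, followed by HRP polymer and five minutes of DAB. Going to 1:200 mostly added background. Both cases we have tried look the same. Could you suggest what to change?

The most likely cause is insufficient antigen retrieval, so I would first switch to Tris-EDTA at pH 9 (10 mM Tris, 1 mM EDTA, 0.05% Tween 20). Fifteen minutes of steaming in citrate is mild for formalin-fixed human cord, and getting mostly background at 1:200 suggests that the epitope is still masked. Preheat the buffer, hold the slides at 95 to 98°C for 20 to 30 minutes, and let them cool in it for 20 minutes. Use charged slides baked for an hour at 60°C, as high pH can lift sections.

The next likeliest cause is the short primary incubation. Return to 1:500 and incubate overnight at 4°C, after quenching with 3% hydrogen peroxide for 10 minutes and blocking in 5% normal serum for 30. If background rises along with the signal, try 1:1000.

You can separate these in one run with four adjacent sections, comparing citrate against pH 9, each with one hour and overnight incubations. Keep DAB at five minutes and add a pH 9 section without primary. That control matters because motor neurons contain lipofuscin, which could account for some of the beige. True staining should fill the cytoplasm and proximal dendrites, whereas lipofuscin forms a granular patch. A cervical or lumbar level will give you the most neurons to judge.

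If all four stay weak, check the detection reagents with another rabbit primary that works in your lab. Confirm that the polymer recognises rabbit, the DAB is fresh, and your wash buffer contains no azide, which inhibits HRP.

If detection is fine, suspect prolonged fixation or a long postmortem interval, which both cases could share. Try pressure cooker retrieval for about three minutes at full pressure and a polymer system with an amplifying linker, alongside briefly fixed cord or striatum. Should that control also fail, send us the lot number and images so that we can investigate the antibody itself.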